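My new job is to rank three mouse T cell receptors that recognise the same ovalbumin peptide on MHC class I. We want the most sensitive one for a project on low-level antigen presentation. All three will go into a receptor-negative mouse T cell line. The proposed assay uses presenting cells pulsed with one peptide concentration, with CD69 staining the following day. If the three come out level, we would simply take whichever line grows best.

A tie the next day would not justify choosing by growth. With MR1-reactive receptors in a transduced human line, a roughly tenfold gap in early sensitivity can vanish from CD69 after overnight culture at one dose. That has not been established for mouse peptide–MHC receptors, so I will assume a late tie leaves the ranking open.

I need an early reading and a range of doses. After checking surface CD3 and tetramer binding, I will titrate the peptide on duplicate plates, reading one at 4 hours and the other at 20. Receptor-negative cells will give the background. Each time point also gets plate-bound anti-mouse CD3, since similar responses there exclude a general signalling defect.

Four hours is my starting value, and I will use whichever time separates the curves at subsaturating doses. Should neither do so, I will sample earlier or measure CD3ζ phosphorylation before declaring a tie. The project gets the receptor that needs the least peptide to reach a shared CD69 mean fluorescence intensity.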